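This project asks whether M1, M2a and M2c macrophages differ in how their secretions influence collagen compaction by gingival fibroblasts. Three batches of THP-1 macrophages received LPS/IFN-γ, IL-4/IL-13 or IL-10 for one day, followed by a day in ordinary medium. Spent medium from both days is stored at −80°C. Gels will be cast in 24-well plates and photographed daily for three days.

Neither stored collection can be assumed to answer the question directly. The first contains inducers that can change compaction, while the second may have lost the early M1 cytokines, making the subsets appear equivalent.

We will therefore quantify TNF-α, IL-1β, IL-18, IL-12, IL-8, MCP-1, TGF-β and the inducing cytokines in both. Unless the distinguishing factors persist into day two, we will prepare a recombinant blend for each subset at its mean day-one concentrations, without inducers.

Gels will receive plain medium, day-one medium, inducers alone, blend alone or blend plus inducers. Inducers will first spend 24 hours in the incubator without cells. Serum will be matched, with 2.5% as the primary condition and 10% as a secondary one. Percentage compaction is 100 × (1 − area/initial area).

The deciding check is whether blend plus inducers approximates day-one medium. If it does, we will compare subsets using the blends alone. If it fails, we will revisit their composition and doses. The approach has little validation, all in dermal fibroblasts, and our conclusions will cover only the proteins included.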